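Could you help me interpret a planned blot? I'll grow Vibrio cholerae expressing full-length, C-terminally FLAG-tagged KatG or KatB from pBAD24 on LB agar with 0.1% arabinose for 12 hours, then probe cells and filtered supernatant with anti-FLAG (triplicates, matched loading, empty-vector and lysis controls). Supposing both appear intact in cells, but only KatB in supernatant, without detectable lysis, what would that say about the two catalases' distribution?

It would indicate that, under these conditions, some KatB is released from the cells, while KatG stays cell-associated, within the blot's detection limit.

Leakage from broken cells is the obvious alternative, but your lysis control is negative, and general leakage should release KatG too if the two are similarly abundant. Intact KatG in the cells shows that it is made and its tag is detectable, while the empty vector rules out a cross-reacting band.

You can therefore report that tagged, plasmid-expressed KatB is both cellular and extracellular. The blot does not identify the export route or distinguish cytoplasmic from periplasmic KatG.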